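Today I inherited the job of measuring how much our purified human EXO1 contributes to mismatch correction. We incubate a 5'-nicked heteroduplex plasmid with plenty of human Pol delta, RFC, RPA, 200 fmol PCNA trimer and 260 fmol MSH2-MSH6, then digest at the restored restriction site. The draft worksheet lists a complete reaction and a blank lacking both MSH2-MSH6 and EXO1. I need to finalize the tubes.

Add a tube containing MSH2-MSH6 without EXO1, and make that the baseline. My reason comes from yeast, where Msh2-Msh6 slightly exceeding PCNA, as ours does at 1.3 to 1, almost stops Pol delta strand displacement. This takes PCNA interaction but no mispair recognition. Yield collapses, then returns with nuclease, so our planned blank could make me underestimate EXO1. I can recognize that blank's displacement product by one fragment slowed by its flap. The effect is not established for human proteins, so I will check for the drop and whether extra PCNA reverses it.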